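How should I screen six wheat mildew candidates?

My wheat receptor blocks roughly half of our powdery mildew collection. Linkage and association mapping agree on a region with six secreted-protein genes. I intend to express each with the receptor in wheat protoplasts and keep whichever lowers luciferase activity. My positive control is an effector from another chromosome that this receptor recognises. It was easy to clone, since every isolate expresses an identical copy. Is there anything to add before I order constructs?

A quick result of "no death" could make you discard the right gene. Your colonising isolates express a recognised effector and still grow, which suggests that the mapped region encodes a suppressor. Mapping cannot see the invariant effector, and a suppressor looks inert unless something triggers the receptor.

Put your positive-control effector into the screen itself. Order blocked and colonising alleles of every candidate with protein or expression differences, dropping signal peptides if recognition is intracellular. Then run these wells together:

- Receptor alone gives baseline B.
- Receptor with effector gives death reference D.
- Receptor with each allele checks recognition.
- Receptor with effector and each allele gives S.
- Equivalent wells lacking receptor expose toxicity and reporter effects.

Use equal effector doses and balance the DNA with a neutral construct. Within each batch, compute (S − D)/(B − D). You are looking for a colonising allele that restores some signal while its counterpart does not, with neither changing the baseline. Death with receptor and only a blocked allele would instead mean ordinary recognition. Finally, check that the tested alleles predict your collection's phenotypes.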